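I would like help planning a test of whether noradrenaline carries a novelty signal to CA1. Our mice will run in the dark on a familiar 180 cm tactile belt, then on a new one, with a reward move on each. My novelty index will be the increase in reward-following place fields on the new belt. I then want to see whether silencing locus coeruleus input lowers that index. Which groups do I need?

First establish that your index measures novelty. In at least one preparation like yours, the second belt favours reward-following fields, and does so about as strongly after four days of training. Silencing could lower such an index without telling you anything specific about newness.

Findings are mixed across labs, so begin with a few unsilenced mice, testing the trained belt one day and the new belt the next. Image 100 laps before and after a 90 cm move. Call shifts of 0–15 cm spatial, 16–74 cm intermediate and 75–90 cm goal-linked. Give all three fractions for each mouse and belt, with the number of cells lacking a field in either block. If little changes, you have little increase to suppress.

If the goal share clearly rises, counterbalance the belts and add two groups. One repeats the first belt, covering the extra day and repeated move. The other, which matters most, runs about 700 fixed-reward laps on each belt before its second-belt test.

If training removes the increase, proceed with your novelty index. If the increase survives, rename the index and silence on both new and trained second belts.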